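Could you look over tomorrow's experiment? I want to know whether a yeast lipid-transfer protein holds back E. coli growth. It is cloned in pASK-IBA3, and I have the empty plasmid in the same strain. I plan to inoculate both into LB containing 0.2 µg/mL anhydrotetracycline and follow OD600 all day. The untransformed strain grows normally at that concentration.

Hold back the anhydrotetracycline until OD600 0.5. Given at inoculation, it can slow empty-vector cells even when the untransformed strain is fine, and a slowed control can conceal your protein's effect.

At 0.5, split at least three cultures per plasmid into inducer and solvent halves. Two hours later, calculate log2(final OD / OD at induction) and subtract each solvent value from its induced partner. A larger loss for your construct indicates inhibition.

This timing has limited support, so check that the empty-vector halves grow alike. If they differ, induce later or use less, and confirm expression.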